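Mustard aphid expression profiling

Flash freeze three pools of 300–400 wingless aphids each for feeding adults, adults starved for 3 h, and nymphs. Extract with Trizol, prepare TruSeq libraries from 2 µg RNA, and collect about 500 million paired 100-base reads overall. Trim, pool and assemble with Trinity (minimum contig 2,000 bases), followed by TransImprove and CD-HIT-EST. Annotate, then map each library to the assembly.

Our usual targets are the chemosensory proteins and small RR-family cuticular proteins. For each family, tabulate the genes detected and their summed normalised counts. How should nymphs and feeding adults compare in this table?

On biology alone, you might expect nymphs to show more cuticular protein expression because they are still moulting, with chemosensory proteins varying gene by gene. But the table can only count transcripts present in your assembly, so we need to compare their lengths with the Trinity setting.

Chemosensory proteins are typically about 110–150 amino acids long, requiring only about 330–450 coding bases. Small RR-family cuticular proteins are commonly about 100–250 amino acids. Even with untranslated regions, most of these transcripts will be roughly 500–1,500 bases long. A minimum contig length of 2,000 bases discards them, however abundant or well assembled they are. Greater sequencing depth won't help, and TransImprove and CD-HIT-EST work on the contigs that survive. Reads from the missing genes will mostly remain unmapped, even if the assembly statistics look excellent.

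For this to be harmless, most family members would need unusually long untranslated regions, which is unlikely. A few may survive that way, or as incompletely spliced or chimeric contigs, and some larger cuticular proteins may appear. Those would be an unrepresentative subset, and their summed counts could point in either direction.

As written, I expect both families to be absent or nearly absent from the table in both nymphs and feeding adults, with zero or very few genes detected and no meaningful family totals to compare. That would say nothing about whether the stages really differ. Reassemble the same reads with a minimum contig length of 200–300 bases, and make sure that any coding-sequence filter retains short proteins. Check recovery against known aphid chemosensory and RR-family sequences, then remap and normalise. You don't need new libraries. After that, higher summed cuticular expression in nymphs is a reasonable expectation, while the direction for chemosensory proteins has to come from the data.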